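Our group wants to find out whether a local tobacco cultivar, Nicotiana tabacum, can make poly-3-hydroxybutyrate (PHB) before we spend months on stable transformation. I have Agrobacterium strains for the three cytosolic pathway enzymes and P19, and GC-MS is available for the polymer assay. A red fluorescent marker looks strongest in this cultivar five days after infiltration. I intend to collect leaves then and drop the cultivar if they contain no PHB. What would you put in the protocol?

Do not drop the cultivar on a day 5 blank. Your marker tracks protein expression, whereas cytosolic PHB builds up slowly. In Nicotiana benthamiana, a working pathway can give no detectable polymer at the expression peak.

Infiltrate mature leaves with equal volumes of the strains at a matched OD600, such as 0.5, and mark the areas. Allow about ten biological replicates, with pathway-free controls and N. benthamiana alongside as a reference. On day 5, infiltrate every marked area again with the same mixture from fresh cultures. Harvest on day 13, recording any damage instead of sampling early for fear of it. Weigh and freeze about 100 mg per sample, and run your GC-MS assay with an internal standard and pure PHB calibrants.

Interpret a tobacco blank only if the reference exceeds its controls and the quantification limit. The schedule comes from N. benthamiana and is not a proven optimum even there, so sample spare tobacco plants on several dates. Keep both the repeat infiltration and the wait until you have tested them.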